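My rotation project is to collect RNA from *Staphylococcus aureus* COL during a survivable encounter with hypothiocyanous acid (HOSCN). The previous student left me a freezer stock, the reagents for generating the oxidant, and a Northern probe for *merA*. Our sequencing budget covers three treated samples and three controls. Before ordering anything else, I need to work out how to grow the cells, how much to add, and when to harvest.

I should work in LB and titrate around 175 µM, aiming to harvest at 30 minutes. The medium is the decision that matters most. RPMI appeals because it offers little reduced thiol to use up HOSCN, yet COL in RPMI with iron and glutamine grows almost normally at 250 µM. In LB, I can expect about an hour's delay at 135 µM and two hours at 250 µM. RPMI probably needs at least double the dose, which a dilute stock may not deliver.

1. I will make HOSCN on the day with lactoperoxidase and remove the enzyme by filtration.
2. I will measure it by bleaching of 2-nitro-5-thiobenzoate. For a 1 cm path, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. I will divide three independent LB cultures at OD540 0.5. Cells detoxify HOSCN, so that density must be the same every time.
4. Each portion will receive one dose of 0, 95, 135, 175 or 250 µM, topped up with buffer so that dilution cannot pass for inhibition.
5. I will read OD for about four hours and pick a dose whose delay clearly extends past harvest before normal growth returns.
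6. I will plate before treatment and at harvest. Counts must not drop, because survivors can make a partly killed culture look recovered.
7. I will probe for *merA*, the HOSCN reductase gene, expecting roughly 30-fold induction on the blot, equivalent to around 100-fold by RNA-seq.

Should we later need host-like RPMI, I will put the highest dose from one batch into both media. A stall only in LB points to the medium, while no stall anywhere sends me back to the stock. Unchanged growth in RPMI would not rule out changed transcription. The ranking has no established cause and rests on COL alone, so another strain, density, medium or oxidant needs its own titration.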